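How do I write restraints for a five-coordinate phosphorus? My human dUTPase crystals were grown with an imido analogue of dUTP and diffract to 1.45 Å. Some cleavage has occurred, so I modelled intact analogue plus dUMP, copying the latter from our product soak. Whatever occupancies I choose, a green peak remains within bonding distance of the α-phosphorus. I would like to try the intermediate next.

Your dUMP coordinates came from a soak. Added product can relax, whereas product generated in the crystal can stay inverted with an oxygen right in your peak, even without ordered magnesium or leaving group.

Before changing restraints, age identical co-crystals without topping up the analogue, until omit maps lose the β- and γ-phosphates but retain the monophosphate. Build that product from its density, then refine it against your original data at 1 − q, with substrate at q and both tetrahedral. This behaviour is known from just one dUTPase, so overlay your aged and soaked structures to check.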